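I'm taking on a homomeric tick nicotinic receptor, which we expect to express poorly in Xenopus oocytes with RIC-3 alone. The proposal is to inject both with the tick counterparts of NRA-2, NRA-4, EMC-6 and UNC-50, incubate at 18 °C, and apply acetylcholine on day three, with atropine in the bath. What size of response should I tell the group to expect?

People will ask about the oocyte's own muscarinic responses, but the atropine takes care of those.

I'm less comfortable with making four changes at once and assuming that their benefits accumulate. A pathway with several stages depends on the proportions of its parts. Boosting an arbitrary few can stall it, and making them all uses capacity that the product also needs.

Here those parts are the four added helpers, and the product is a channel at the surface. With a silent nematode receptor, proteins that each restore some current can leave almost none when pooled. Disrupted assembly is probably responsible, although competition among the RNAs could be. The evidence is narrow, and some receptors that already work do gain from a pair, so for a tick receptor this is only a suspicion. I can't promise a size. The mixture might give less than its best member, even nothing, and we might then wrongly call all four useless.

I'll tell the group that a blank pool would exclude none of them, and change the design to find out. Alongside a proven receptor, I'll run ours with RIC-3, then that baseline with each candidate separately, and the proposed pool. I'll borrow the nematode starting dose of 12.5 ng per cRNA in 50 nL, and record 12 to 15 oocytes per group on the same day. If the suspicion is right, at least one single addition should outperform the pool. We'll adopt a combination only if it exceeds the best single addition, and confirm our choice in another batch.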